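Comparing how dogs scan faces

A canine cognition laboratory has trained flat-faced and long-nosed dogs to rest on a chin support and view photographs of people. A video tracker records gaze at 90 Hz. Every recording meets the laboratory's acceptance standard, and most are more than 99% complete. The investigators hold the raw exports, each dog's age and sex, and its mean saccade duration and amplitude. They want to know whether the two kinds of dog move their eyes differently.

At 90 Hz, a saccade covers only a handful of samples, so one brief gap can cut it short, split it or erase it. Long saccades are the most exposed. Even 1% loss may matter if it clusters around them, and a plain comparison can credit the worse-tracked dogs with shorter, smaller movements.

Calculate each dog's percentage of invalid samples over the analyzed period. Compare the groups with a rank-sum test and plot each outcome against loss. Then, with one row per dog, fit both models:

`outcome ~ group + age + sex`

`outcome ~ group + age + sex + percent_invalid`

Keep loss continuous, and include it even if head shape causes it. A facial fold that hides the pupil produces measurement error.

Report both group estimates and the loss slope with confidence intervals, noting whether the estimate shrinks or its interval merely widens. Refit without any dominating recordings. Adjustment cannot help if the groups' losses do not overlap.

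Call a difference robust to loss only if it survives adjustment. Otherwise, describe it as inseparable from tracking quality, although it may still be real.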